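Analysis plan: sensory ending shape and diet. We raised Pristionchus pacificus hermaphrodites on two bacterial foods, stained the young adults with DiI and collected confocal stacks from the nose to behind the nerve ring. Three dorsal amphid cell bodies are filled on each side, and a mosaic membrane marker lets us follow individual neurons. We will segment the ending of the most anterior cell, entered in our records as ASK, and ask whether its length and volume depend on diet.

The name ASK comes from the C. elegans order of ASK, ADL, ASI, but these animals are P. pacificus. Here the putative ADF fills and ASI does not, so the same-looking row most likely reads ADF, ASK, ADL. A single-cilium ASK template would discard part of our target.

Before segmenting, we will locate ADL by its axon, which bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Our target should lie two cells ahead. In additional animals, we will confirm that DiO fills only the last of the three and that Ppa-odr-7 labels the first.

Each mask will then include a large, irregular periciliary compartment and two forward-running cilia. We will search roughly 14 µm behind the nose tip, adjusting this distance on pilot stacks. An apparently single shaft will be scored as unresolved, since the cilia may bundle. Every ending must be traced to its soma, because the unfilled putative AWA also has two cilia.

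We will report the cell as putative ADF, since that homology rests largely on ending shape.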